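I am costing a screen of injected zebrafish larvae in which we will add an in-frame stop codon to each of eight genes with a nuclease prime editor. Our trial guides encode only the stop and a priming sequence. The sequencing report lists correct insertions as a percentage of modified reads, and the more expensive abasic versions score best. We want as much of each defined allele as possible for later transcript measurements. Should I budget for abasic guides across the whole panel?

Hold the bulk order, because that score cannot tell you which larvae contain more of your allele. Abasic guides make fewer scaffold-bearing insertions, so the correct fraction of modified reads rises even if the amount of correct product is unchanged. The gain in exact editing familiar from human cells has not been demonstrated in zebrafish embryos.

First, ask for the report again with exact insertions divided by every read at the locus. That is the yield your transcript measurements depend on.

Next, price pegRNAs with a short homology arm, which usually deliver several times more exact product than armless guides like yours. Each needs the scaffold, about 13 nt templating the sequence downstream of the cut, the stop codon's reverse complement, and then a 10–13 nt primer-binding site. Specify protected ends, inject with editor mRNA, and hold the embryos at 32°C.

Finally, reserve money to sequence about ten separate embryos per gene, as the supporting evidence covers few targets. Pay for an abasic modification only where it demonstrably improves your yield.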